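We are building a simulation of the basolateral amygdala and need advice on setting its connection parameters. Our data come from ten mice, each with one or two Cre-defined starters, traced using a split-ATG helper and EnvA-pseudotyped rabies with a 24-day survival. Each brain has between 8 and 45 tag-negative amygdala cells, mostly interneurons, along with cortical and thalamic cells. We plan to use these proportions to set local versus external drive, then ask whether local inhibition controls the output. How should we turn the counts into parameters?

First measure how many amygdala cells your reagents label in mice without Cre, because every local parameter depends on that number. Even a split-ATG helper can leak enough TVA to admit well-pseudotyped tracer into cells with no detectable tag. These cells can be as numerous as one starter's local inputs, while distant regions stay clean. Raw counts could therefore build strong local inhibition into your model artificially.

1. Prepare several no-Cre mice with matching virus batches, doses, coordinates and sampling. Keep them for the full 24 days, since a shorter wait would underestimate the background.
2. Count local cells, B, in each control. Confirm that distant labelling is absent, and compare the spatial spread with that in your experimental brains.
3. For each experimental brain, count local cells excluding starters, L, and distant cells, D. Use (mean L − mean B)/mean D as your central ratio. Bootstrap animals in both groups for an approximate interval, avoiding logarithms because corrected counts can be zero or negative.
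4. Take the highest control count, Bmax, and calculate (L − Bmax)/D for each brain. If L does not exceed Bmax, keep the brain and report its local labelling as indistinguishable from background.
5. Where L exceeds Bmax, test interneuron dominance by charging all the background to the interneuron count, C, using (C − Bmax)/(L − Bmax). If, say, 30 of 40 cells were interneurons and Bmax were 15, their share would fall from 75% to 60%.
6. Run the simulation with both the central and the stress-tested values, treating negative estimates as no demonstrated input. Claim control by local inhibition only if it persists, and report raw, control and corrected counts.

Until you have controls, your raw ratio is only an upper estimate of the transsynaptic labelling ratio. Even afterwards, Bmax is no strict ceiling, and subtraction cannot identify which cells are connected. Tracing also samples a small, possibly biased fraction of inputs, so vary the model's weights generously.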